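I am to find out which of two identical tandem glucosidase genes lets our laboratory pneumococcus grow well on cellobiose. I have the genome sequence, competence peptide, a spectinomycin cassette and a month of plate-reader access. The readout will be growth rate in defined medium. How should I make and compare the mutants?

Anything aimed at this gene has two addresses, and selection will only tell me that it arrived. When a method accepts either of two outcomes, nothing obliges it to supply both. I could collect only knockouts of the minor copy, see normal growth throughout, and mistakenly report that the copies cover for each other.

Recovery from identical copies can be that lopsided, with the responsible copy never hit. This is known from just one locus, without an explanation, so I must measure my own ratio.

I'll take a dozen clones from separate transformations and map each, pairing a primer beyond the insertion site with an outside primer for copy one or a junction primer for copy two. I'll confirm that the duplication remains. If both mutants turn up, I'll compare them. Otherwise I'll try an arm anchored in sequence unique to the missing copy's position, and list that copy as untested until I have disrupted it.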